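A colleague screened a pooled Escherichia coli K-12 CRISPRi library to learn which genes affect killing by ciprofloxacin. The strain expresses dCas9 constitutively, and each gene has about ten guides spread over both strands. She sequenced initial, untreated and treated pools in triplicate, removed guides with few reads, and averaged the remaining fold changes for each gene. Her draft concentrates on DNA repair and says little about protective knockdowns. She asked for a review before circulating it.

Guides that pair with the coding strand repress strongly, while template-strand guides repress mildly. Most genes tolerate that mild reduction, but ribosomal genes are so dosage-sensitive that it produces a phenotype. Their strong guides disappear before treatment, leaving the weak ones as usable partial loss-of-function alleles. The draft's averages therefore dilute strong effects in some genes and represent only mild knockdown in others. I recommend the following reanalysis.

1. Label every guide by strand and keep the classes apart. Build the null from non-targeting or neutral intergenic guides, since template-strand guides would bias it.
2. Use guide frequencies to calculate baseline fitness, log2(untreated/initial), and drug response, log2(treated/untreated).
3. Place the count cutoff where replicate agreement deteriorates. Score a gene from coding-strand guides if at least two pass in the untreated pool.
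4. Where an essential gene has lost its strong guides, score its template-strand guides and mark the result accordingly. This is the most important change. A flat score is inconclusive because repression may be too slight.
5. Average the chosen guides and calculate Z = (gene mean − null mean)/null standard deviation. Compare them with null guides by a Mann-Whitney test, correcting for multiple testing.
6. Plot template-strand responses by functional class, because the inactive majority can hide a ribosomal shift.

I expect translation genes to move toward tolerance together, probably through slower metabolism or persistence. Repressing replication or cell wall synthesis often sensitizes cells instead. Direct evidence comes from antibiotics in Staphylococcus aureus, so the shift needs measuring here.

A modest baseline cost would support real knockdown. However, slow growers can look enriched just because the untreated pool doubles more often, so protection requires confirmation by absolute colony counts. She should validate with inducible knockdowns tuned to about 50–90% of control fitness without drug, preferably targeting genes that end their operons.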